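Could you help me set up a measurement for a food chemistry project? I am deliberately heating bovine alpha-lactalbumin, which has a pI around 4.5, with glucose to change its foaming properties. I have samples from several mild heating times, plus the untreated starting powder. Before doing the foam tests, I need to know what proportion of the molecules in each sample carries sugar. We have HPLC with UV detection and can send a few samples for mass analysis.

Separate the intact protein by boronate affinity, and spend most of your development time on the loading salt. Recipes commonly specify 250 mM ammonium acetate and may add magnesium. With an acidic protein, either can drive unmodified molecules into the bound peak, making your reaction look further along than it is. The conditions below were developed on a single fungal enzyme, so they need verifying for a milk protein.

Begin by passing every sample through size exclusion to remove free sugars and small browning products. Buffer A is 7.71 g/L ammonium acetate (100 mM), brought to pH 8.6 with sodium hydroxide, with no further salts. Buffer B is A containing 72.9 g/L sorbitol (400 mM).

With a TSKgel Boronate-5PW column (7.5 × 75 mm) at 40 °C and 0.8 mL/min, program 6 minutes of A, 10 of B, and 5 of 100 mM acetic acid, followed by re-equilibration.

Next, inject the starting material and one heated sample in replicate across a range of ammonium acetate strengths. Adopt the strength giving the least retention of starting material without erratic areas. Do not insist on zero, because dairy powders may already carry lactose. Then try extra sorbitol. If the bound area grows, elution was incomplete and you were undercounting.

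Send both collected fractions for intact mass analysis. Each glucose adds 162 Da and each lactose adds 324 Da. Reducing salt weakens retention of heated material too, but only substantial adduct loss into the flow-through justifies raising it again. Ask also about sugar-free species in the retained fraction, such as a −18 Da variant. Anything created by heating survives a control subtraction.

Finally, subtract a blank from each 280 nm trace and divide the bound area by the sum of the bound and flow-through areas. Present these apparent glycated fractions together with the untreated powder's value.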